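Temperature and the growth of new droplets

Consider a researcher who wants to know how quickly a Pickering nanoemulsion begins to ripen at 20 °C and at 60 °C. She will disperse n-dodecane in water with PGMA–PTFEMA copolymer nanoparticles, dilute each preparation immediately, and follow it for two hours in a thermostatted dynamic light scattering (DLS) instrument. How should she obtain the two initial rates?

Most people would first try recording the z-average at intervals and fitting its rise, and here they would be right.

That choice goes wrong when the question is one of storage. Over several weeks, this kind of emulsion can coarsen by Ostwald ripening with little change in its z-average, although polydispersity climbs about twofold in a month. A shelf-life assessment therefore calls for complete size distributions from analytical centrifugation. For about the first two and a half hours in a fresh, diluted sample, however, the z-average does follow the growth. A two-hour experiment on new preparations falls inside that period.

The procedure is as follows.

1. Make a new emulsion for every run, so that neither temperature is tested on older material.
2. Dilute it to the same droplet concentration each time, and cap the cuvette to limit evaporation.
3. Enter the viscosity and refractive index of water at the working temperature. Viscosity deserves the most care, since water is less than half as viscous at 60 °C as at 20 °C and the calculated diameter depends inversely on the value entered.
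4. Allow the same brief equilibration in every run, long enough for the warmer sample to reach temperature. Record the z-average and polydispersity every three minutes until two hours after dilution.
5. Halve each diameter to obtain a radius, r, and plot r³ against time, t. Over the linear region, fit r³ = r₀³ + ωt, where r₀ is the starting radius and ω is the apparent ripening rate.
6. Repeat with at least three preparations at each temperature, and calculate the mean and standard deviation of ω.

The researcher has no need of a second sizing technique for this question. She should carry out both series by DLS and compare the two mean slopes as initial ripening rates.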